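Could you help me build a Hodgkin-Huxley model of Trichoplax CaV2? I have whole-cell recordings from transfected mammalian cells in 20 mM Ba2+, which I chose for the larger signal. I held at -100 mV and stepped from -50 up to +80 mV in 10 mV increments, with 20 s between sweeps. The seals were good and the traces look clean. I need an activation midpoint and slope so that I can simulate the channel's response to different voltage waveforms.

A fit to those files would probably give you a model that opens at overly negative voltages. Ba2+ current through this channel gets smaller with each pulse, so your ascending series confounds voltage with pulse number, however clean each trace looks. Even waiting 60 s at -100 mV does not prevent this. You need fresh recordings with a hyperpolarizing prepulse.

1. After a brief baseline at -100 mV, command -200 mV for 50 ms and go straight to the test voltage. Do this in every sweep. This is the change that stops the loss.

2. Keep your voltage range. Try 200 ms test steps, extending them if the current has not peaked.

3. Rest for 30 s at -100 mV between sweeps. Recovery from prolonged inactivation is also slow, with a component near 40 s, so go faster only if amplitudes hold steady.

4. Before collecting curves, deliver repeated +10 mV steps with the prepulse on and off, in both Ba2+ and Ca2+. Graph peak against pulse number. The prepulse should remove the Ba2+ decline without altering Ca2+ responses. Loss in both ions, or despite the prepulse, probably has a different origin.

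5. Follow the leak throughout, since seals can suffer at -200 mV. For solution switches, start with about 100 pA in Ca2+ so that the larger Ba2+ current stays well clamped.

6. Convert the new peaks to conductance with G = I/(V - Erev), omitting points close to the reversal potential Erev. Fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)) to obtain the midpoint Vhalf and slope factor k.

7. Check that the midpoint is around -10 mV. If the model should represent Ca2+ entry, collect Ca2+ curves with the identical prepulse, expecting about +5 mV at 20 mM.

Nobody knows why the prepulse works, so state that your parameters describe the channel under this protocol.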